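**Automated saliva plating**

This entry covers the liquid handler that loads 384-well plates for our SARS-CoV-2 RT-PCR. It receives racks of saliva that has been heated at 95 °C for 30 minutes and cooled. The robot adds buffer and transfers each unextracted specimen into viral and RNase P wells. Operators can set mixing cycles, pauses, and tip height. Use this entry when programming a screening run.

1. Add an equal volume of 2× TBE-Tween and complete all mixing immediately, because later agitation undoes settling.
2. Pause for at least five minutes with the racks upright at room temperature. Suspended particles probably inhibit the reaction and can turn positives into negatives.
3. Disable shaking and mixing before aspiration, including between wells. These usual aids to uniformity would lift the sediment again.
4. Aspirate 5 µL from the upper liquid into 15 µL of master mix. A tip positioned near the bottom can collect sediment even after the pause.
5. Repeat the pause after any jolt that disturbs the sediment, since the upper liquid needs time to clear.
6. Verify the program before use, because the benefit has not appeared in every laboratory. Spike a few dozen separate negative salivas with inactivated virus before heating, and compare replicate Ct values and detection under mixed and settled programs.
7. Refer suspicious negatives for extraction or swabbing. Some settled specimens still lose viral signal with normal RNase P.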